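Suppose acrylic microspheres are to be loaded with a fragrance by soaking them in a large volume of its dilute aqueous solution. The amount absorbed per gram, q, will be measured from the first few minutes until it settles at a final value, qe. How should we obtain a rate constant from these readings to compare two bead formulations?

Assuming dq/dt = k(qe − q) throughout gives q = qe[1 − exp(−kt)]. Its initial slope is k·qe, so a separate fast start pulls k upward. This happens with organics in polystyrene and polypropylene, sometimes by tenfold, and needs checking in acrylic.

Instead, let uptake begin at its own rate r0, and let that rate fade with weight exp(−t/τ) as the slow process takes over:

dq/dt = r0·exp(−t/τ) + k(qe − q)[1 − exp(−t/τ)].

Once t is well beyond the relaxation time τ, only k(qe − q) survives. Integrating gives

q = qe − (qe − q0)exp(−kt).

Here q0 is the late curve's extrapolated intercept. That curve need not pass through the origin, so we must both free q0 and omit (0,0) when fitting it.

Early readings may still lie within the transient, so this shortcut is approximate. We therefore also fit the full equation, integrated from q(0) = 0, even when q0 is small, checking residuals and sensitivity to starting values. If k falls substantially, we report the phases separately. We order the formulations only where both refits agree.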